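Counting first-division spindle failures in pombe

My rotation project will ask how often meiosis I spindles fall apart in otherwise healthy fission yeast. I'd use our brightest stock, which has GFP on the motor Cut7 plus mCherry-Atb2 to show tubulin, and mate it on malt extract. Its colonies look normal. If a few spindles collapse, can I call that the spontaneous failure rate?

Best answer: Most people would check growth, glance at some asci and start counting. That would mislead you. Fission yeast with Cut7-GFP grows normally, but about a tenth of its meiosis I spindles collapse. Four-spore yield drops only slightly, and spindle length dynamics otherwise look normal. You would be counting failures that come with the tag.

Run an untagged Cut7 strain alongside it, keeping the tubulin marker and medium identical. Above all, score about 100 zygotes per strain, because twenty can miss a defect this infrequent.

Acquire stacks at one-minute intervals for 180–240 minutes at 25°C. Tally collapses and microtubule protrusions before discarding any awkward traces. Include nearby mitotic cells to distinguish an effect of the medium from one of meiosis. In about 20 zygotes per strain, also compare length and duration through assembly, metaphase and anaphase individually.

If both strains collapse often, investigate the medium and marker. A different Cut7 tag isn't guaranteed to behave better and would need equal scrutiny. Since tubulin alone shows collapse, get your baseline rate from the untagged strain.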